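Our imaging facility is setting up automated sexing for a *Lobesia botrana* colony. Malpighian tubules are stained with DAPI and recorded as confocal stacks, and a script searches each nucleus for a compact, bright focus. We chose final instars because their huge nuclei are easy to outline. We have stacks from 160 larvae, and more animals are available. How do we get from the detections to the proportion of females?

Most people would first divide the larvae with a focus by the number imaged. To see what that measures, consider how a focus arises.

A female's tubule cells copy their chromosomes repeatedly, and the W copies gather into a compact body. DAPI reveals it because its DNA is densely packed, so having more copies helps only if they stay condensed together. In *L. botrana*, the body is clear in third instars but tiny or absent in highly polyploid fifth-instar nuclei. Better optics may recover a tiny body, but cannot recover an absent one.

Let p be the female fraction and s the probability that a female scores positive. If males never do, the expected number of positives among N larvae is N × p × s. With F positives observed, it follows that

p ≈ F/(N × s).

The simple proportion silently assumes that s equals one.

The best remedy is to bring s close to one by imaging third instars. Examine many nuclei per animal, include independently sexed controls of that age, and accept a consistent focus even when it is small. Let the script report "male" only once control females are reliably positive. Whenever you must use final instars, identify testes or ovaries during dissection.

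For the existing stacks, proceed as follows.

1. Label the U negatives undetermined and keep them in N.
2. Report that the female fraction lies between F/N and (F+U)/N.
3. Image new fifth instars of both sexes, identified by their gonads, and score them blind with unchanged settings.
4. Calculate s as the share of known females detected. If no males score positive, apply the formula, remembering that a small s makes it unstable.

This estimate cannot sex any individual negative. Nor can you borrow a value for s, because the stage pattern is known only qualitatively, from limited material.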